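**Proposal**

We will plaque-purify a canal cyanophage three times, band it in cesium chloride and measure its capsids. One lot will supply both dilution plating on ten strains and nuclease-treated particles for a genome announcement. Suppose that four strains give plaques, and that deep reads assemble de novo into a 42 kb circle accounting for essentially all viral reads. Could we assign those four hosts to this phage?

**Review**

A single band with uniform capsids can conceal unlike things, much as a slightly clipped histone hides in the gel band of the intact protein. Different phages can even accompany each other through repeated plaque picking, leaving host range attributable only to the stock.

That doubt survives only while nothing has distinguished the particles by another property. Here the genome work does so, on the very lot being plated, and a second phage in detectable amounts would leave reads unexplained.

On the supposed result, treat the lot as one phage within the detection limit and assign it the four hosts. No mixture tests are needed.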